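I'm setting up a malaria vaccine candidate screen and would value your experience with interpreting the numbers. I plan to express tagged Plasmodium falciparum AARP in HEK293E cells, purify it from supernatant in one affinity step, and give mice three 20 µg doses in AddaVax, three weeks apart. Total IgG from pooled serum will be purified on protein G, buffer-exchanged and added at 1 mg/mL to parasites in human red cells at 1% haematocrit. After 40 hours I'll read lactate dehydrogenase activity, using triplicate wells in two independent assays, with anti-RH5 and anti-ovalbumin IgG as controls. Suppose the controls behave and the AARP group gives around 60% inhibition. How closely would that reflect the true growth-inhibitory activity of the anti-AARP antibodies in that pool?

The assay measures the effect of all IgG in the pool, so the question is what else the mice will respond to. A single affinity step usually leaves some HEK293E proteins and membrane material, especially when the target expresses poorly. Even a rough 5% impurity supplies 1 µg of human material per dose, given three times with adjuvant. That is ample to immunise a mouse.

HEK cells share surface antigens with human red cells, including basigin, CD55 and CD47. Antibodies against such proteins can agglutinate the cells or block invasion, and protein G purification retains them. Antibodies to basigin can inhibit at around microgram-per-millilitre concentrations, so roughly 0.1 to 1% of the added IgG could produce a large effect. That is a realistic share, and one strongly responding mouse could supply it to the pool.

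The controls do not exclude this. Anti-RH5 shows that inhibition is detectable, while anti-ovalbumin excludes general toxicity from IgG preparation. Even ovalbumin made in HEK cells need not carry the same amount of contaminant. Repeating the assay with the same pool reproduces the same bias.

The 60% is therefore likely to overstate AARP-specific activity, possibly accounting for almost none of it, although the share requires a test. The IgG should be checked for binding to uninfected red cells, adsorbed against them until binding disappears, and reassayed at matched concentration with anti-RH5 treated alongside. Only inhibition that survives adsorption, ideally also reversed by AARP made in a non-human system, should be credited to the candidate.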